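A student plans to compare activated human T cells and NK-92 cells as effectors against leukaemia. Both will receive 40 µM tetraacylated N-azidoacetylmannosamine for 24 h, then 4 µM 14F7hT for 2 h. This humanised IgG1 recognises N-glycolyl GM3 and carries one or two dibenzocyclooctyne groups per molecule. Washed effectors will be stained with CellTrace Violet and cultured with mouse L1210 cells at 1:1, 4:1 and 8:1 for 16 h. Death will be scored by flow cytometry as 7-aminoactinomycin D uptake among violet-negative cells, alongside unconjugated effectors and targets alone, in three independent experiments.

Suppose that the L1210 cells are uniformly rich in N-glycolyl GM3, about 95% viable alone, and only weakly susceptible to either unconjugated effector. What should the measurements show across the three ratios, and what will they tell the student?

The antibody is attached covalently to surface glycans, and the comparison cells carry no coating, so one might ask whether coating alone makes effectors more aggressive. For that to matter, it would have to trigger activating receptors substantially. The obvious route is through the IgG1 Fc region, but NK-92 cells lack CD16, as do most activated T cells. With only one or two clickable groups, each antibody also has little capacity to cross-link surface proteins, and 24 h with 40 µM sugar is a mild labelling treatment. General activation should therefore be small beside the effect of tethering effectors to uniformly antigen-rich targets. An irrelevant clicked IgG1 would demonstrate specificity formally, but its absence does not alter the prediction.

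Targets alone should show about 5% 7-aminoactinomycin D uptake. Unconjugated effectors should raise this only modestly, with a shallow increase from 1:1 to 8:1. Conjugated effectors should kill more, with death rising from 1:1 through 4:1 to 8:1 and the gap probably clearest at the higher ratios, unless killing plateaus. The violet stain keeps dead effectors out of the target count.

A consistent gap across the three experiments, after correction for spontaneous death, will tell the student that attaching 14F7hT improves killing of these leukaemia cells, as expected from better target binding. The size of each gain will show whether T cells or NK-92 benefit more, which cannot be predicted from the information given.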